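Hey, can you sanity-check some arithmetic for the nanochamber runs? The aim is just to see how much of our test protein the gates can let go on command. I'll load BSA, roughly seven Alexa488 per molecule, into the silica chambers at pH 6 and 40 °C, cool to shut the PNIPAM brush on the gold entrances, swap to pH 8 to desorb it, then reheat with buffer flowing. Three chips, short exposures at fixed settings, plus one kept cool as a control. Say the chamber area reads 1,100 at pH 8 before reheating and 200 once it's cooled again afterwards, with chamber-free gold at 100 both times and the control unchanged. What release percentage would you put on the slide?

I'd put about 90% released on the slide.

Subtract the chamber-free gold from both readings, and you have 1,100 − 100 = 1,000 before reheating and 200 − 100 = 100 afterwards. The fraction released is (1,000 − 100)/1,000, or 90%, leaving 10% behind. Skipping the background subtraction would give you 82%, which undersells it.

The two readings are a fair pair. Both are taken cool and at pH 8 with the same settings, so the dye's temperature response and the state of the brush are matched. The unchanged cool control tells you that bleaching and leakage through shut gates are negligible over the run, so you can credit the drop to reheating. Any quenching between dyes on the same BSA molecule is present in both readings and cancels in the ratio.

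I did wonder about the seven dyes, since Alexa488 is negatively charged and replaces positive lysine charges, which could change how well BSA sticks to silica. That would matter if you were predicting the loading or desorption of unlabelled BSA. Here, though, the labelled BSA is your test protein, and you're measuring what fraction of the amount actually trapped gets out. Any effect on loading is already in the starting 1,000, and anything that stays stuck is counted in the remaining 100. The dyes also add only roughly 4 to 5 kDa to a 66 kDa protein, so the gates see much the same size of cargo. There's nothing to correct for.

Work out the percentage separately for each of the three chips and show the mean and spread, with the cool control alongside. For the caption, I'd use “About 90% of trapped Alexa488-BSA released on thermal opening, with no detectable loss from closed chambers.”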